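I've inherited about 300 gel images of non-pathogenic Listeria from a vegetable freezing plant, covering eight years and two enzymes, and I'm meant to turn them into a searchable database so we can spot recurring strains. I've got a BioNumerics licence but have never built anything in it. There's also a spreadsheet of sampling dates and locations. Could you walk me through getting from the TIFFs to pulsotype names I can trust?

Build it around the isolate list, and get ten good gels working before importing the rest.

1. Clean the spreadsheet so each isolate has one row, with a unique ID, species, date and standardised location. Import it with the ID as the key, and add a status for each enzyme: good, smeared, uncut or not run.
2. Sort the gels by enzyme, size standard and run conditions. Those with different switching times, or without usable standards, may not be comparable.
3. Create one fingerprint type per enzyme. Define the reference system from an excellent standard lane, probably XbaI-digested Salmonella Braenderup H9812, and enter its band sizes.
4. Import the original greyscale TIFFs. For each, define the lanes, subtract background, normalise to the standards and link lanes to isolates. Check the distortion bars for misassigned standard bands.
5. Search for bands automatically, then correct by eye. Ignore those below about 20 kb and use one rule for doublets.
6. Cluster each species and enzyme using Dice and UPGMA, starting at 1.5% tolerance and 1.5% optimisation. Check that repeats of the same isolate from different years match, since their scatter shows how much difference is just noise.
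7. Assign names by visual comparison with one reference lane per pattern, because dendrogram clusters shift as data are added. Number each enzyme's patterns separately and combine them, for example Lin-As003-Ap012. Never reuse a name, and flag patterns within three bands as possible relatives.
8. Tabulate pulsotypes by site and date, keeping single-enzyme and failed isolates visible. If your enzymes are AscI and ApaI, some L. innocua clones type well with AscI but consistently fail with ApaI, so a combined analysis requiring both could drop your most persistent strain. Where failure follows an AscI type across gels on which other ApaI lanes worked, name it as non-typeable, for example Lin-As003-ApNT, distinct from not run. Check your list of recurring strains against one from AscI alone.

Before calling a strain recurrent, have a colleague rescore a tenth of the lanes blind. If the isolates survive, rerun key matches side by side or sequence them, especially those resting on one enzyme. BioNumerics has been discontinued, so check how long your licence will work and export band tables and metadata regularly. GelJ is a free fallback.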